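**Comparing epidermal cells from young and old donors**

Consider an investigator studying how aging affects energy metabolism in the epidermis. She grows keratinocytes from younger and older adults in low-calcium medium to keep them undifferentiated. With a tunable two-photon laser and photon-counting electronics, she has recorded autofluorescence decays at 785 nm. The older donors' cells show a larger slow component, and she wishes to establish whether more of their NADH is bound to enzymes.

A decay component need not represent a single substance. Keratin, plentiful even before differentiation, emits at the same wavelengths as NADH and decays in about 1.5 ns, a plausible value for the bound coenzyme. It also overlaps mitochondria too closely for dependable masking. When it accounts for a fraction k of the slow amplitude,

measured free-to-bound ratio ≈ (1 − k) × true ratio.

Since k is unknown in cells, the practical remedy is to excite less keratin relative to NADH. **Use 720–750 nm, with emission collected near 450–470 nm.** Contamination increases abruptly from around 780 nm, and by 800–810 nm it can lengthen a keratinocyte's mean lifetime by roughly half. The investigator therefore needs new images.

Begin by measuring solutions of NADH, keratin, and both together at intervals between 725 and 810 nm. Run the same series on the keratinocytes and on a keratin-free cell type. A lifetime that approaches 1.5 ns in the former while staying low in the latter points to keratin. Select a single wavelength short of the upturn for all donors.

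Next, model each decay as a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response. Close agreement does not prove that there are only two emitters, nor can an extra exponential be trusted to isolate keratin. Compare donors using distributions of the more repeatable weighted mean, τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), remembering that it too contains keratin. Present a₁/a₂ as an apparent ratio only.

Finally, determine by immunoblot whether keratin content differs between age groups, since that alone could resemble metabolic aging. Where feasible, compare keratin 5 or 14 silencing with a non-targeting control. Expect depletion to shorten τm even under short excitation. Because silencing can also affect pH, viscosity, or metabolism, it offers a warning rather than a calibration. Evidence beyond solutions and monolayers is thin, so intact skin would require its own wavelength series.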